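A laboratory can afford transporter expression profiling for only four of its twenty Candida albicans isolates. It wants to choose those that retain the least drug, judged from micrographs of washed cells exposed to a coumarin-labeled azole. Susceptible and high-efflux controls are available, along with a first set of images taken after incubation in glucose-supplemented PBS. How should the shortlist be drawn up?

Start from what produces a pixel's brightness: background plus probe that entered, escaped export and survived washing. For each image, therefore,

S = mean cell intensity − mean background.

Low S can point to export only if cells would otherwise fill with probe. Starved cells in PBS meet that condition for rhodamine 6G. With coumarin azoles, even susceptible cells can remain unlabeled, glucose or not, so the existing images cannot support a ranking.

It follows that loading must happen where the controls separate, which is rich medium. Grow a 1:50 dilution of overnight culture in YPAD for two hours, shaking at 30 °C, then add 1 µM probe for two more. Wash in PBS and require a labeled susceptible control.

Entry must also be undisturbed by the probe, an active drug that probably permeabilizes membranes over time. Hence use the lowest clearly visible dose and sample before its time course departs from a weaker enantiomer's.

Average S across independent experiments, then confirm low scorers by glucose-driven rhodamine loss before profiling. Support for the medium effect is narrow, so verify it with your controls in YPAD and both buffers.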